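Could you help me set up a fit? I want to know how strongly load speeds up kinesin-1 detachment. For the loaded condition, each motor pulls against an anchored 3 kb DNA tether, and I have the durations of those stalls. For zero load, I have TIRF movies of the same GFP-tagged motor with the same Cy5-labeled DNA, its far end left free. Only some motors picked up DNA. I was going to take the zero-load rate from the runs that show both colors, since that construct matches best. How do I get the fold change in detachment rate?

Settle the zero-load value first, because your matched construct may inflate it. The DNA's drag is negligible, but it slows the motor's diffusion about tenfold. A detached motor therefore lingers and can rebind within a millisecond, which your camera records as one continuous run. With 3 kb, expect runs roughly 35-50% longer. Under tension, recoil pulls a detached motor backward and exposes the detachment as a slip. Your two conditions could thus be counting different events.

1. Split the TIRF runs into Cy5-positive and GFP-only groups. The GFP-only motors are your internal control.

2. Confirm that the movies, fluorophore lifetimes and microtubules are long enough to capture the tail even at twice the bare mean. Reacquire if they are not.

3. Fit both groups with the same minimum duration. For exponential runs that are not cut short, τ is the mean of the retained durations minus that minimum. Bootstrap the ratio τ_DNA/τ_bare.

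4. Estimate p = 1 − τ_bare/τ_DNA, the probability that DNA turns an escape into an unseen rebinding. This assumes brief gaps and an unchanged intrinsic detachment rate. Merged runs remain exponential, so a clean fit does not clear the DNA construct.

5. Check that the velocities match and that DNA alone does not stick to microtubules. The size of the effect rests on limited evidence and rebinding is inferred, so test whether shorter DNA or higher salt shrinks the ratio.

6. End each loaded event at its first backward slip, and state the smallest slip you can detect. Apply no rebinding factor to these durations.

7. Calculate the fold change in rate as τ_bare/τ_loaded, and report τ_DNA/τ_loaded alongside it.

If the DNA lengthens runs by half, using it as your only reference would overstate the fold change by half as well.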